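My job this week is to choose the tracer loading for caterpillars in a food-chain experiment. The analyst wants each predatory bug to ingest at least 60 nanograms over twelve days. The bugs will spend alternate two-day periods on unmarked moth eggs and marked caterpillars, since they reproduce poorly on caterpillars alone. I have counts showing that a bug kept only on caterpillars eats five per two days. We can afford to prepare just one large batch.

The loading depends on how many caterpillars actually get eaten. Three periods at five each would be fifteen, suggesting 4 nanograms of ingestible tracer per larva. But five is the appetite of a chronically undernourished bug. Mine will have had two days on eggs and can probably ride out most of the gap on reserves, even with only caterpillars in the dish.

I will use r × B, with B = 5 and a starting r of 0.3. That gives 1.5 larvae per period and 4.5 altogether. At 4 nanograms each, a bug would ingest only 18 nanograms, far short of the target. I need about 60 ÷ 4.5, so at least 14 nanograms per larva.

That r comes from a single predator and food combination, and well-fed bugs might also leave more of each carcass. Before committing the batch, I will run several cycles with surplus marked larvae, count survivors at every change, correct with predator-free dishes and inspect the remains. Then I will set the loading from measured intake.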